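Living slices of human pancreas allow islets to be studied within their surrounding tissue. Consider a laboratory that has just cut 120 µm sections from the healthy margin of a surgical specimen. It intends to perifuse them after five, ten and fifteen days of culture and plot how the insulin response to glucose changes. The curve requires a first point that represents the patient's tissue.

That point should be measured after roughly 24 hours of well-oxygenated culture, using gas-permeable dishes at 30 °C and medium containing protease inhibitors. Sectioning transiently dampens glucose responsiveness, apparently for longer than routine washing lasts. An immediate measurement therefore sets the reference too low and conceals later deterioration. At each time point, insulin in every fraction is divided by the basal mean, and the area under this curve is compared with the patient's rested value. The interval has only limited support, and its benefit can be checked by testing consecutive sections with and without rest.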